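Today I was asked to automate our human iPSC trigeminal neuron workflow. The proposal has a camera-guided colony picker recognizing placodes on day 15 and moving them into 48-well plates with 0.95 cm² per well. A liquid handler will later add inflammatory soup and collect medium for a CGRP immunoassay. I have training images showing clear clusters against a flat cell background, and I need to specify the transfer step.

The better I train this picker, the worse our assay is likely to get. That background probably provides the cue that keeps placode neurons making CGRP. A robot leaving it behind should produce the same non-peptidergic neurons as picking by hand.

I'll have the liquid handler transfer everything instead. It will apply Accutase, with timing that I set by microscope, and mix gently to single cells. At 200,000 total cells/cm², each Matrigel-coated well gets 190,000. The reservoir will hold medium supplemented with N2, B27 without vitamin A, 2 µM forskolin, 20 ng/mL BDNF and 0.2 mM ascorbic acid. I won't program any enrichment or antimitotic step, and assays will start no earlier than day 55.

This method hasn't been widely validated, so my first plate will bracket that density. I'll inspect it for overgrowth, stain the mature neurons for CGRP and calculate soup release divided by vehicle release after 24 hours, using the same forskolin concentration everywhere. I want to see around threefold or better before we scale up.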